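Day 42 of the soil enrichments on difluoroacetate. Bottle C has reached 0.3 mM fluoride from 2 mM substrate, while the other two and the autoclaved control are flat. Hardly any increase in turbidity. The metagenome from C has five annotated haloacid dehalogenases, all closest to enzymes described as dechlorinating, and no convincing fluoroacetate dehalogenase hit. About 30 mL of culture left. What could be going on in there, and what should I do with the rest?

My best bet is that a small population in C is defluorinating slowly, possibly using one of those five enzymes. Some haloacid dehalogenases do cleave C–F bonds, and they don't form a separate clade, so having a dechlorinase as the closest match rules none of them out. Your fluoride corresponds to only 0.15 mM substrate fully defluorinated, or 7.5%, so you wouldn't expect visible growth.

Alternatively, the enzyme belongs to another family or to an organism too rare to assemble. Fluoride contamination or release from soil is less likely, but needs excluding with only one positive bottle.

I would use the culture this way:

1. Preserve 4 mL first, as aliquots in 15% glycerol at −80 °C.
2. Use 1 mL to confirm fluoride and measure difluoroacetate by ion chromatography or fluorine NMR, alongside your earliest sample and the flat bottles. Run replicates, because the expected loss is small.
3. Transfer 3 mL into each of three bottles containing 27 mL of fresh medium with 2 mM substrate. Leave one plain, give one vitamins, and give one vitamins plus 1 mM glycolate. Include an uninoculated control and measure fluoride weekly. Release in all three would confirm transferable activity, while a need for supplements would suggest nutrient limitation or cometabolism.
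4. Spread dilutions from 1 mL on R2A and difluoroacetate mineral agar, under the enrichment's oxygen conditions. Screen colonies for fluoride release in liquid, since growth on agar proves little.
5. Keep the remaining 15 mL incubating as your backup. It has plenty of substrate, so check the pH if it stalls.

Meanwhile, express all five genes in E. coli and test difluoroacetate, fluoroacetate and chloroacetate against an empty vector control. This is the most direct test, and chloroacetate turnover tells you whether a negative enzyme is folded.

If all five fail, search the unassembled reads for fluoroacetate dehalogenases, then compare transcripts or proteins with and without substrate once a transfer is active. Give the transfers at least eight weeks before writing them off.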